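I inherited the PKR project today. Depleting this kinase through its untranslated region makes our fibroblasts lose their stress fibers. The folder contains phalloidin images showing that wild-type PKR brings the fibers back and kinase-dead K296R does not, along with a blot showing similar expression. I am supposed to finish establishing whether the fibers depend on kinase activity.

K296R is well established, but it could have lost a binding interaction along with its activity, and my blot would look the same. I need to switch PKR off by unrelated routes. I'll change a single residue that contacts its activator, double-stranded RNA, and also make a fragment retaining the whole RNA-binding region without the kinase domain. I'll match expression, measure each variant's activity, and score fibers. If any verified inactive version restores them, that argues catalysis is dispensable despite K296R. For now, the question stays open.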